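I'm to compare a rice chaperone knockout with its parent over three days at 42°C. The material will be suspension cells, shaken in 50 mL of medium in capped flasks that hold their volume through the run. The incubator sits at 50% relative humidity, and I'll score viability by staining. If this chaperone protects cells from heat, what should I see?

Several days of hot, fairly dry air would make me cautious with seedlings. Their shoots can lose water faster than submerged roots replace it, which is probably why humid air improves their survival, and a genotype difference can partly reflect water retention.

But that requires living tissue exposed to the air, with a supply route that can fall behind. These cells are surrounded by medium, and the medium isn't evaporating away. The incubator's humidity has no way to dry them.

I therefore expect lower viability in the knockout if the chaperone is needed, provided the treatment leaves some parental cells alive. I'll use the incubator as it is, include unheated flasks of both lines, repeat with three independent cultures, and read a heat-specific difference as one in cellular tolerance.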